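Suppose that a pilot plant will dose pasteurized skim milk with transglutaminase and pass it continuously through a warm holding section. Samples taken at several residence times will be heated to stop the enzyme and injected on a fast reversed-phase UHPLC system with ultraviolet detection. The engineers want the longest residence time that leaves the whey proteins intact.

A detector adds up everything absorbing at a given retention time, so peak area = monomer signal + other signal. A constant area therefore implies constant monomer only if the other signal is unchanged, which calls for an independent separation by size.

In batch-treated pasteurized skim milk, Activa YG fades whey monomer bands even though RP-HPLC whey peaks can grow. That is unconfirmed for continuous processing and UHPLC, but start with the same check. Run each sample on non-reducing SDS-PAGE beside enzyme-free milk with an identical heat history, and accept only residence times whose whey bands match their controls.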